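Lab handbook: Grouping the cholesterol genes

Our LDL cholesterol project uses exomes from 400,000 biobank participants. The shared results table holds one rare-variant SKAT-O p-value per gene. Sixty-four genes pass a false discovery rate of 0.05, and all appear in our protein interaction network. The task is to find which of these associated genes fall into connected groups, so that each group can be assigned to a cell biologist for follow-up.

Most people would start by giving HotNet2 the significant genes, and that is the right choice here.

1. Count the significant genes in the network. In small cohorts, only a few pass and many causal genes are left cold, beyond the reach of diffusion. That calls for relaxing the false discovery rate to 0.5, with a floor of 20 genes. Our large cohort already supplies 64, and these are the genes we were asked to group.
2. Set heat to −log p for those 64 and to zero for the rest. HotNet2 mostly returns genes that were heated, so this keeps the groups tied to well-supported associations.
3. Save the subnetworks at all four values of the edge threshold, δ. No accepted rule favors one value, so record which groups hold together throughout.
4. Review each gene's variants and carrier counts before assigning bench work, because belonging to a significant group does not confirm an individual gene.
5. Keep a separate list of ungrouped hits. Their associations stand even though HotNet2 omits them.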